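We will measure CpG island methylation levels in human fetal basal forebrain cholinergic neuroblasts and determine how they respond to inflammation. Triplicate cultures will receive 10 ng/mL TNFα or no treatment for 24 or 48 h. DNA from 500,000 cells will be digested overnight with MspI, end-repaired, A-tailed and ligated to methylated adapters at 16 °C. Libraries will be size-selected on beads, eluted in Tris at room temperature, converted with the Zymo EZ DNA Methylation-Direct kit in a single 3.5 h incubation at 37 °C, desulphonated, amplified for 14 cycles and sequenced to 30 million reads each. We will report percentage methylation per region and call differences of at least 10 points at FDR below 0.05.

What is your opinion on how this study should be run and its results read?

MspI digestion suits a CpG island study, and methylated adapters correctly allow ligation before conversion. The difficulty is the conversion temperature. Bisulfite deaminates cytosine efficiently only in single-stranded DNA, and this kit relies on about 8 minutes at 98 °C followed by 3.5 h at 64 °C. Nothing in this protocol denatures the libraries, and at 37 °C these GC-rich fragments will stay largely double-stranded.

Most unmethylated cytosines will therefore survive and read as methylated. Islands that are really only a few percent methylated will look heavily methylated in every sample. Sharing the error between groups does not rescue the comparison, because true differences will be compressed, while variation in conversion between tubes could create false ones.

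Restore the kit's thermal programme, spike in unmethylated lambda DNA, and require about 99% conversion in each library. Any existing libraries will reveal the failure through high apparent non-CpG methylation. With that correction the design is reasonable, but as written, neither the methylation levels nor the TNFα response would be interpretable.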